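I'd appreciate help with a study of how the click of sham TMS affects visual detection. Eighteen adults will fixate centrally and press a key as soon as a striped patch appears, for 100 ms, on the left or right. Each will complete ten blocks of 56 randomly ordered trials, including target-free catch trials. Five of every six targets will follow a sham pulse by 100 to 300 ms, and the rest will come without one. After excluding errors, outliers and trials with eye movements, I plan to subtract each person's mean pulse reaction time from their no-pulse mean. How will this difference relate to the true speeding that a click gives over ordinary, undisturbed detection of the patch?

Consider what your participant learns in the first few minutes. They fixate, hear a click, and a patch usually follows within a third of a second. Since five of every six targets are announced this way, the economical strategy is to relax during silence and get ready at the click. Over 560 trials, silence comes to mean "not yet".

Now a patch arrives without a click. The participant is still waiting for the warning, with the response held in check, and must overcome that before pressing. Your subtraction treats this as ordinary detection, but someone in a block with no clicks would be in a different state, sustaining their own readiness because the patch is the only signal they will get. Your no-pulse trials therefore carry a cost created by the surrounding pulse trials.

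That cost needn't be large to matter. Warning benefits are typically a few tens of milliseconds, and slowing to a rare, unexpected event can be of the same order. As a rough illustration, a true 25 ms benefit plus a 20 ms baseline cost would read as 45 ms. Random ordering doesn't remove this, and outlier trimming won't catch a modest shift of the whole distribution. Catch trials discourage pressing to the click alone, but they don't restore readiness during silence.

I expect your difference to overestimate the true speeding, possibly substantially, because it adds the benefit of the click to the cost of its absence. Include separate blocks that participants know will be click-free, counterbalanced in order, with the coil in place and the same target timing and catch rate. The mean from those blocks minus the pulse mean estimates the speeding over undisturbed detection. Your intermixed no-pulse mean minus the click-free mean then shows how much the original baseline was slowed.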